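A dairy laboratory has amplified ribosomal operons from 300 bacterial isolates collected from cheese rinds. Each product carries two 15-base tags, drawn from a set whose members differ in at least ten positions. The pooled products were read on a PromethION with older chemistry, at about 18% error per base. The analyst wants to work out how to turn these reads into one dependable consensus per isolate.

A tag of length L read at error rate p acquires about Lp errors, here 15 × 0.18 = 2.7. Assuming independent errors, roughly one tag in nine has more than four.

Spacing d guarantees correction of k errors if 2k + 1 ≤ d, which suggests k = 4. Yet those badly damaged tags fall outside the guarantee, as do accidental matches in flanking DNA. Indels can also reduce d below ten.

Raising k therefore admits other isolates' reads. Random errors tend to cancel in a consensus, but foreign reads share systematic differences. Four edits can consequently give about tenfold more consensus error than two.

It follows that depth must come from sequencing. Require both tags within two edits, filter by quality and length, and plan for at least 100 surviving reads. Below 30, try three edits, then resequence. Screen for mixed taxa before assembling and polishing.

This argument does not fix exact cutoffs, and empirical support is limited. Stay below the tolerance where assignments to unused tag pairs surge, and compare subsampled consensuses with independent references to locate the depth plateau.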